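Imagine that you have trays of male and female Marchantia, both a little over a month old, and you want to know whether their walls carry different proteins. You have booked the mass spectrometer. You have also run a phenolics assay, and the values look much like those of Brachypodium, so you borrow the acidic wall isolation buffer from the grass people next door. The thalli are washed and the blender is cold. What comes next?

Before you press that button, fix the buffer. You want 10 mM TCEP, a phosphine reductant that works in acid, alongside 20 mM dithiothreitol and about 1% of the phenolic binder PVPP. Then reset the pH to 4.6.

Why bother? Because that assay misled you. These thalli can go nearly black while the grass stays clean, and oxidized phenolics stick to proteins. Won't dithiothreitol handle it? On its own, it won't. Can't you run gel filtration afterwards? The color comes along too. You have to act while the tissue is still whole.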